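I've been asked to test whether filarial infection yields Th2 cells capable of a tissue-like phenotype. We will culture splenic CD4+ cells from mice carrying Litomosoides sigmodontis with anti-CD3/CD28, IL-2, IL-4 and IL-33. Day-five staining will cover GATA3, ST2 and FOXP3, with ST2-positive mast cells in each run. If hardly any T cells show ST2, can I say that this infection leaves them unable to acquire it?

A failed ST2 stain would be most people's first thought, but the mast cells will cover that.

My difficulty is that I'd be judging the potential of previously activated cells only while activating them afresh. A failure to mature under one imposed stimulus may reflect that stimulus rather than any limit in the cells.

Here I would be imposing anti-CD3/CD28. For reasons not yet understood, it reduces both the abundance and the proportion of ST2+ cells after Heligmosomoides polygyrus priming, even in IL-33. If filaria-primed cells respond similarly, I'd blame the parasite for the antibodies' effect.

Before claiming anything, I need wells without receptor stimulation, containing just 100 U/mL IL-2 and 25 ng/mL IL-33 for five days. That is enough for H. polygyrus cells, which can be my positive control. They need no IL-4 or anti-IFN-γ, and benefit from TSLP only with IL-25. I'll count GATA3+ST2+FOXP3− cells from both infections, with and without anti-CD3/CD28.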